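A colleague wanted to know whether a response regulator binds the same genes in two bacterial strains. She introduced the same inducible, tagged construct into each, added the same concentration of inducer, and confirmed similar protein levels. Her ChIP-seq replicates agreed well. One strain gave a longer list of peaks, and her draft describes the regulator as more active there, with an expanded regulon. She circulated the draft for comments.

The longer list could belong to the less active regulator. For some regulators, reduced phosphorylation weakens promoter binding while adding peaks elsewhere, whereas others lose binding altogether. Similar protein levels settle nothing, because the phosphorylated share can vary roughly fivefold between strains. Either list could therefore be incomplete.

She should repeat both strains in parallel at a low dose giving clean peaks and at four times that dose, confirming increased protein and including replicates and untagged and uninduced controls. Each condition also needs a Phos-tag measurement, calculated as shifted signal over total signal, using cold, unboiled lysate and a heated control.

Under uniform thresholds, any site detected in each strain at either dose is shared. She should report the doses separately as well, and replace her peak totals with site-by-site enrichment comparisons, split into promoter and non-promoter groups. Apparent absences need a relaxed cutoff and interpretation alongside phosphorylation.

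Experience differs among laboratories, so she should test this explanation with ChIP-seq in a kinase-deficient version of the more phosphorylated strain.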